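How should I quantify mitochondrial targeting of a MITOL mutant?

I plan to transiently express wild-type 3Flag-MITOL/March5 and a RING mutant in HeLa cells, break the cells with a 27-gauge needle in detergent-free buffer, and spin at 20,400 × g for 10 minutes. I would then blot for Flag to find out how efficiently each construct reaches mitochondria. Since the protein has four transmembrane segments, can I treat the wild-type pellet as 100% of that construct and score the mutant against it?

That score would count only part of your wild-type protein as the whole, and a mutant band in the supernatant could then be mistaken for a targeting defect. In this preparation, a substantial share of transiently expressed MITOL appears in the cytosolic fraction, even though imaging shows it on mitochondria. The band is there even with 10 µM of the p97 inhibitor NMS-873 in the lysis buffer. The protein may detach during handling or sit on light membranes that stay suspended, but neither explanation is proven.

Keep the supernatant from each construct and load it beside the pellet in equal cell equivalents. Blot for Flag, with Tom20 marking mitochondria and LDH marking cytosol. Calculate pellet / (pellet + supernatant), and call that the share pelleted, since it doesn't directly measure targeting.

Then fix intact cells from parallel transfections and stain for Flag and Tom20. Dispersed MITOL stains faintly, so a partial pool could escape detection. Report both fractions, and describe the mutant as cytosolic only if the images support it.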